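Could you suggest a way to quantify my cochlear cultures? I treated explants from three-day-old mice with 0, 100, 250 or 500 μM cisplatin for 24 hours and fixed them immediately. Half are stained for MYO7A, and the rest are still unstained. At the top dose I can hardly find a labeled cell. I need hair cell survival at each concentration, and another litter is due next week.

Stain the remaining explants with phalloidin and DAPI, alongside MYO7A and cleaved caspase-3. A day in 500 μM cisplatin can leave hair cells intact with barely detectable MYO7A, probably because protein synthesis is inhibited. Your emptiest-looking cultures may retain nearly all their hair cells.

Take confocal stacks from the bundles down through the supporting cell nuclei. Count a hair cell wherever a bundle or cuticular plate lies over an intact nucleus, even if you see no MYO7A. Record vacant positions as missing, and list cells with fragmented nuclei or caspase labeling as dying. Check side views, because apoptotic supporting cells can lie beneath caspase-negative hair cells. Give counts per 100 μm from matched basal regions, and report MYO7A brightness separately, using fixed settings.

With next week's litter, repeat the exposure and give half the explants another 24 hours without drug. If the marker merely faded, staining should return almost fully while structural counts hold steady. That rebound requires no regeneration, and it does not establish lasting survival or function.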